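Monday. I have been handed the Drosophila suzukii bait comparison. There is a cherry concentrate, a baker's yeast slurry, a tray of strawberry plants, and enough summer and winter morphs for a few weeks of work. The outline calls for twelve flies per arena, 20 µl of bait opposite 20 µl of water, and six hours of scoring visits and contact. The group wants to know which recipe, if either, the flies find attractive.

What would beating water tell me? The water could be gone in an hour or so, while the slurry remains a moist, visible lump. Flies can visit plain agar several times as often as water and spend far longer on it, sometimes rivalling real bait. I could end up crediting a recipe for merely being a droplet. Topping up the water may not help, since the gap can appear before drying.

So my main blank must be agar and water, with no sugar, dye or preservative. I'll dissolve it by heating, pipette 20 µl while warm but unable to scald the leaf, and let it set. I'll try 1–2% without flies first, as that range is only a starting guess, and pick whatever stays raised and bait-sized for six hours.

The pairings matter most. I need cherry against agar, yeast against agar, cherry against yeast, and agar against water to measure what the blank itself does. If cherry dries quickly, I'll add cherry against water, because agar would outlast it.

Droplets go on opposite leaflets with sides randomised and drinking water elsewhere. Each morph gets its own arenas. I'll log when droplets dry and continue scoring those spots, since residue still gets eaten.

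Arenas are my replicates. I'll use a paired test for visits, model contact time separately as arrestment, and give bait-to-agar ratios with confidence intervals. Then I'll repeat this for the time before drying. I mustn't pool blanks or multiply ratios across pairings, because agar that is busy beside water may be neglected beside food.

If agar beats water and cherry fails to beat agar, I haven't shown that cherry adds attraction. That wouldn't prove equivalence or exclude feeding stimulation. The evidence for this approach is narrow and agar's appeal is unexplained, so my agar–water arenas are the check for our colony. Long-range attraction and field performance need other experiments.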